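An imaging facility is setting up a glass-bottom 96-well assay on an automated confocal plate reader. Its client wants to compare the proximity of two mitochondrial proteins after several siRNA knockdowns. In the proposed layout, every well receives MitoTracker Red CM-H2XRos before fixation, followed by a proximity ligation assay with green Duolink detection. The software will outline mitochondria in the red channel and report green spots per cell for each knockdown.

Let N be the spots per cell detectable without dye. MitoTracker Red CM-H2XRos loading can remove some fraction f of that count, so a stained well yields S = N(1 − f). Comparing knockdown k with control c gives

Sk/Sc = (Nk/Nc) × (1 − fk)/(1 − fc).

The last factor cancels only if the losses match. Uptake depends on membrane potential, which a knockdown may alter, so uniform dispensing cannot ensure this. Evidence on the loss is sparse and supplies no value for f.

The solution is to make f zero by counting in wells that never receive dye. Keep their negative controls dye-free too, project whole-cell stacks, use one control-based threshold, and divide spots by nuclei.

Location then requires parallel stained wells for each knockdown, processed alongside and viewed in single planes. These also supply mitochondrial volume per cell, M, although immunofluorescence in extra wells is preferable if potential differs. If M changes, report mean N divided by mean M as well.

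To check the loss, image both well types identically and calculate f = 1 − S/N for each knockdown.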